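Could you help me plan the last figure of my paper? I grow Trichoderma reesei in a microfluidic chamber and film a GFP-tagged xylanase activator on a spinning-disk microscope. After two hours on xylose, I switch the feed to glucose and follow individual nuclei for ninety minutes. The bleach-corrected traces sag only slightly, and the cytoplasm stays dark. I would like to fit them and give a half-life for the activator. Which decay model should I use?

Hold off on fitting, because those traces may measure GFP's lifetime. GFP can survive destruction of the activator and apparently stays inside this fungus's nuclei, so even dark cytoplasm can accompany substantial loss.

Repeat the switch in a culture large enough to harvest, imaging and freezing samples together. Run an equally loaded anti-GFP Western blot that separates the fusion from free GFP at 27 kDa. If full-length protein makes up a shrinking share of the GFP-specific signal, follow its loading-normalized band instead of brightness. For a half-life, block new synthesis with cycloheximide.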